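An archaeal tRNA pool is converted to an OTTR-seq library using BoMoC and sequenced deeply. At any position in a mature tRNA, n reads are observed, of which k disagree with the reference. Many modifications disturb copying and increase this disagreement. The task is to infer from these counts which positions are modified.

The natural first attempt is to accept k/n above 5%, perhaps adding a significance test. To see why this overcalls, consider how k arises.

At an unmodified site, k is approximately binomial with error probability e. This probability varies between sites and runs higher at G and C, often beyond 0.05.

Represent each base's background by t, the 75th percentile of its rates, and compute p = BetaCDF(t; k + 1, n − k + 1). Sampling error, √(e(1 − e)/n), shrinks as n grows. Hence any site with e above t eventually becomes significant, and by construction about a quarter of all sites lie above t. Replicates merely remeasure the same e.

Protection must therefore come from a rate floor above most of the background, and since backgrounds differ by base, so must the floors. Require **k/n > 0.10 for G/C or k/n > 0.05 for A/U**, plus Benjamini–Hochberg adjusted p < 0.05. Partial modification can yield less, so retain other significant sites as moderate-confidence.

The argument justifies unequal floors, but their values are empirical. Check them against per-base rate distributions, and recalibrate when the enzyme, protocol or organism changes.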